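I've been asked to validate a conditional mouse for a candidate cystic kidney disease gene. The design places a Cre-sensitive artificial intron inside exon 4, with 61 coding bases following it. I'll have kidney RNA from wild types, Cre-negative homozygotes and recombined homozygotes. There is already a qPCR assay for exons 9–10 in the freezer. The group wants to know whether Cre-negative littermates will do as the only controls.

My qPCR signal will come from every cDNA carrying exons 9–10, regardless of what happened upstream. An artificial intron's donor can splice straight to the next exon, which here would remove those 61 bases. At an affected locus, a minority of messages go this way without Cre and nearly all with it. The freezer assay could therefore reassure me about controls that are already short of intact message.

I'll run an assay spanning the normal exon 4–5 boundary beside it, converting both to percent of wild type with 100 × 2^(−ΔΔCt). Since experience differs from lab to lab, I also need to see this allele's own products. I'll amplify from exon 3 to exons 5 and 6 in all three groups and sequence even weak bands.

A 61-base loss shifts the frame, which ought to inactivate the product if an early stop follows. I'll check the translation and try a blot.

If the short message turns up without Cre, I'll tell the group to phenotype wild types alongside their Cre-negative littermates.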